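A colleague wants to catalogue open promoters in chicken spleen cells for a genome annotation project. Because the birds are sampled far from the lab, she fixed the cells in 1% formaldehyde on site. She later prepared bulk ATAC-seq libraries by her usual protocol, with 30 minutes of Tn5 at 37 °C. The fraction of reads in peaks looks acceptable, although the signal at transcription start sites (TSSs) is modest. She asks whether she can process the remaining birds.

She should first try tagmentation at 55 °C. Her protocol was meant for native nuclei, in which extra heat reduces TSS enrichment. After fixation the effect reverses, and 55 °C can improve enrichment by about half. That expectation rests on limited evidence from human cells, so it needs checking in chicken.

She can split one fixed preparation, tagment the halves for 30 minutes at 37 °C and 55 °C, and reverse the crosslinks identically. For each library, she should divide peak aggregate TSS coverage by coverage 2 kb away, record the mitochondrial share, and calculate the fraction of nuclear reads in a pooled peak set. The last measure hardly responds to temperature in fixed material, so her acceptable value cannot settle the question.

The hotter reaction will probably cost her more mitochondrial reads and a little enhancer coverage. For a promoter catalogue, that is a reasonable exchange. If the gain appears, she should use 55 °C for every bird and remake the first libraries, because mixing temperatures would shift apparent motif accessibility between samples.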